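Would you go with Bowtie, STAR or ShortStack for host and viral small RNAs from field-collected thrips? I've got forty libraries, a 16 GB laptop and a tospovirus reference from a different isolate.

I'd use Bowtie 1. It suits short, ungapped reads and will handle forty libraries on your laptop. STAR needs more memory, and its spliced alignment adds nothing here. ShortStack, which runs Bowtie underneath, is worth adding if you want host locus annotation and better placement of multimappers.

The different isolate matters more than the aligner. Trim, keep 18 to 35 nt reads to include piRNAs, and map to all three viral segments with -v 2 --best. Call a consensus, repeat until it stops improving, then count with -v 1. If gaps remain, assemble the nonhost reads from virus-rich libraries with Velvet or SPAdes, using k-mers of about 15 to 21, and place the contigs by BLAST. Build separate consensuses if sites differ.

For final counts, use a combined host and virus index with -v 1 -M 1 --best --strata, which reports each multimapper once. Run libraries one at a time and pipe the output to BAM.

Check the thrips species from COI reads early, since mixed field collections can explain poor host mapping.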